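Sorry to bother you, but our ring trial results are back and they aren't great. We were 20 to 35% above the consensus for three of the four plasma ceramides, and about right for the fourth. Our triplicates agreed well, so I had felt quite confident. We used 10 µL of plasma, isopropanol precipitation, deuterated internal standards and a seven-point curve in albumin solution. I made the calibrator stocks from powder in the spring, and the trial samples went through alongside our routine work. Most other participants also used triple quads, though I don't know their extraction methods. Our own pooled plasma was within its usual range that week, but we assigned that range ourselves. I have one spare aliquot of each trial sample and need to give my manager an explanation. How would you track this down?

I'd suspect the calibrator stocks first. If they contain less ceramide than you think, every sample reads high, and separately prepared stocks explain why one analyte escaped. Ceramides can dissolve incompletely or precipitate in the freezer, and small weighings are error-prone. Neither good triplicates nor a self-assigned QC range would reveal that bias.

Save the spare aliquots for now. Buy solutions with certified concentrations, or borrow independent stocks, and compare them with yours at the same nominal concentration in solvent with the same internal standard. Responses around 74 to 83% of the new ones, for just those three ceramides, would account for your results. If warming and sonicating your stocks raises the response, solubility was the problem. Either way, replace any that read low. Check the purity and dilution calculations too, and look for a step in your pool's history in the spring.

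If the stocks agree, test the albumin curve, since ceramide lost during spiking also makes samples read high. Compare slopes in albumin and spiked plasma. A shallower albumin slope points to spiking losses or a matrix difference, especially where a ceramide lacks its own deuterated analogue. Add the calibrators through the isopropanol and use matched standards.

If the slopes agree too, look for interference in plasma using qualifier ratios and a slower gradient, and adopt that gradient if it resolves extra peaks. Ask the organiser for results by method as well. Your normal pool makes drift less likely, but slopes can move even with deuterated standards. If the curve ran a day or more from the trial samples, check the QCs beside them and reprocess against the nearest acceptable curve.

Check the fix on NIST SRM 1950 plasma against published ceramide consensus values. Only then extract the spares, reading the same injections against both old and new calibrators run alongside them. Afterwards, reassign your pool's range.

For now, you could tell your manager: "Our precision was good, but three ceramides show a positive bias, most likely from calibration, which our internal QC could not detect. I'm checking against independent standards and will review routine results reported since the spring."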